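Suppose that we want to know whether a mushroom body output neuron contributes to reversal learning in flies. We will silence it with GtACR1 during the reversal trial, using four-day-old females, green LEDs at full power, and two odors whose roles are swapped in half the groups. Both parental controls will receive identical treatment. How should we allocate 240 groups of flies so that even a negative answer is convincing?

Innate odor bias is the familiar concern, but swapping the odors balances it. The more consequential choice is that every replicate receives the same strength of intervention.

Replication sharpens an estimate under the conditions tested. Extending a null to weaker interventions assumes that effects grow with strength, and a living circuit need not oblige. A behavior can shift under a mild perturbation and look normal under a severe one.

Here the strength is set by the LEDs. Silencing a mushroom body output neuron can alter reversal learning in dim light yet show no detectable effect at full brightness. The reason is unknown, and the evidence covers few cell types. Still, all 240 groups could go toward a narrow interval around zero for a neuron that does contribute.

A null at full power is inconclusive until lower doses are tested, so divide the groups among 1, 5, 20 and 100 percent, measuring irradiance at the flies. Three genotypes at four doses, with 16 groups each, use 192. At each dose, estimate the experimental minus control difference with a confidence interval, correcting for multiple comparisons, and then test the genotype-by-dose interaction. Reserve the other 48 groups to repeat any effective dose. A convincing negative needs negligible effects throughout the series, together with verified inhibition.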